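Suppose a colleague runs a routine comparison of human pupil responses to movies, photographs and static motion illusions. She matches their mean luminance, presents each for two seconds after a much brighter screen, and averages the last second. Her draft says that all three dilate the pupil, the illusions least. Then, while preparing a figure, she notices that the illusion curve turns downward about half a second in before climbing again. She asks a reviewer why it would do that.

The shape is expected with this sort of display. Responses separate by category about a third to half a second after onset. The pupil continues to enlarge for movies and photographs, whereas for static motion illusions it contracts and then enlarges again.

The reason has not been established. The experience of motion might play a part, but the little evidence for that concerns average pupil size. Alternatively, this could be an ordinary constriction to the appearance of strong contrast or fine detail, which her luminance matching leaves in place. Nor does the separation of the curves show that the light reflex is over.

Whichever explanation holds, the draft needs changing. Her window begins after most of the dip, so what she describes as weak dilation includes recovery from constriction. Widening the average to both seconds would still distinguish the categories, but would merge the downturn with the rebound.

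She should show complete curves from onset, with each trial's mean diameter during the last 500 ms of fixation subtracted. She should then fit straight lines between 400 and 650 ms and compare their slopes across categories, taking negative values as constriction. The late and whole-presentation means belong beside those slopes. Since she has already seen the curves, this early analysis is exploratory. She can use it as a pilot to specify all three windows for another run.

That run should mix in patterns that produce no illusion but match in luminance, contrast and spatial frequency. Rearranging the same elements is a sensible first attempt. Observers should rate the motion in each pattern afterwards. If the controls give the same dip, she should put it down to the images. If they do not, and the dip varies with ratings within observers, she has support for a role of perception.

For now, she should report both the early constriction and the later widening, and state that the cause is unresolved.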